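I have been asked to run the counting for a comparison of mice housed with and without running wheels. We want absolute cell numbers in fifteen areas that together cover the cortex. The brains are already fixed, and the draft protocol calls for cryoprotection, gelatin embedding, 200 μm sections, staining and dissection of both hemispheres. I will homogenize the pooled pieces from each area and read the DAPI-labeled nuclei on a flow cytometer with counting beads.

The beads will tell me how many nuclei are in each tube, but they go in after dissection and cannot register anything lost earlier. This much cutting and transferring can cost something like 25-30% without leaving a trace, whichever instrument does the counting.

So I must change the draft and spare one hemisphere per mouse from the microtome. I will take its cortex out whole, keep the same edges and white matter rule, and run it on the cytometer in the same way. That mouse's factor is its whole-cortex count divided by the sum of its fifteen areas. I will scale each area by it before computing group averages, and report the unscaled counts and factors as well.

I anticipate something around 1.4, but that expectation has little behind it, so I will see whether our factors agree across mice and housing groups. Scaled sums will necessarily match the whole side, so my outside check must be independent cortical counts. I am also assuming left-right symmetry and uniform loss across areas and cell types.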